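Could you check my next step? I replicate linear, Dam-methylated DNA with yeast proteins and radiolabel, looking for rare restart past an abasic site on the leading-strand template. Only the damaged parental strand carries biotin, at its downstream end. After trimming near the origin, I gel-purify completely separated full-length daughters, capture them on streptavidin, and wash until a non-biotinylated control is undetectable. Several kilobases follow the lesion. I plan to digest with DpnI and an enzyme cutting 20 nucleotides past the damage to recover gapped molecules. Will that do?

A single nearby cut is the usual choice, and its flaw is that lagging-strand daughters can survive it. When they are present, you need sites staggered out to roughly 85 nucleotides and identification by nascent strands.

Your capture has already removed them, because they inherit the parental strand without biotin. Go ahead with your digest. Farther cuts would only sacrifice shorter gaps.

Examine the survivors on a denaturing gel for stalled and restart strands, with undamaged and no-origin-firing controls. Report a lower bound, since gaps ending before your site are lost.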